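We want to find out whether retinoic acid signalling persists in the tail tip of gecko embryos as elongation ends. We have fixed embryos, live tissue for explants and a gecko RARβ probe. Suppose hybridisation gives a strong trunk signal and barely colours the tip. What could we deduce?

Staining depends on signalling, the gene's local responsiveness and transcript detection. Trunk colour verifies the probe but leaves responsiveness in the tip undetermined. A pale tip therefore cannot establish inactivity.

Indeed, in the late chick tailbud, RARβ is faint while another target, Crabp2, stains clearly and depends on retinoic acid. That mismatch isn't established for geckos, so we must vary signalling while holding the rest constant.

Culture matched tips with vehicle or RAR and RXR antagonists, then stain them together for Crabp2. If blockade lowers the staining, conclude that the tip is signalling.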